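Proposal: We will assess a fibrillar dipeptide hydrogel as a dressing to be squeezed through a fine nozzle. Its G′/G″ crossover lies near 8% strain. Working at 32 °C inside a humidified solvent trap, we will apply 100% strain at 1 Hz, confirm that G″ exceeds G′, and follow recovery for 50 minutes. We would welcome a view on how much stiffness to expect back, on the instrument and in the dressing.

Review: Drying is the usual objection to long hydrogel runs, but your solvent trap deals with that. My concern is that the onset of flow is being accepted as proof of thorough breakage, on behalf of a much harsher process. A structure can give way when only a few of its connections fail. Its recovery may then depend on everything that was spared, and say little about rebuilding from fragments.

At 100% strain, your fibres probably remain largely intact and need only reconnect. The nozzle imposes far greater deformation and may break the fibres themselves. I would therefore be unsurprised by excellent recovery on the instrument and a dressing that stays runny.

Small-molecule fibrillar gels in oil can flow at 100% and heal almost completely, yet barely recover from several hundred percent, so G″ exceeding G′ does not establish that a network is destroyed. For a peptide in water this is only a suspicion, and the proposal should test it. Step from 100% to 700% in increments of 100%, with 3 minutes of strain and 30 minutes of recovery each time, and divide every recovered G′ by the original baseline. Then compare fresh samples at 100% and 700% with identical timings and probe strain. Report both, and give the severe result more weight when predicting what leaves the nozzle.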